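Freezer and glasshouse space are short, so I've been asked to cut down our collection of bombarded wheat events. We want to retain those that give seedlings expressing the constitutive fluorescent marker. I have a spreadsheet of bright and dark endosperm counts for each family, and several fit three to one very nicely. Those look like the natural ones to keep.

Before discarding anything, I need seedling scores. A family can segregate perfectly in endosperm while its embryos carry the marker unexpressed, constitutive promoter or not. Endosperm overstates expressing seedlings by something like 10% overall, but an unlucky choice could leave me with none.

For each candidate I'll germinate embryos from bright and dark grains and record both tissues grain by grain. Then I'll divide the number positive in both by all those tested with positive endosperm. I'll retain several events where that fraction is high, and pot up only seedlings I have seen fluoresce.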